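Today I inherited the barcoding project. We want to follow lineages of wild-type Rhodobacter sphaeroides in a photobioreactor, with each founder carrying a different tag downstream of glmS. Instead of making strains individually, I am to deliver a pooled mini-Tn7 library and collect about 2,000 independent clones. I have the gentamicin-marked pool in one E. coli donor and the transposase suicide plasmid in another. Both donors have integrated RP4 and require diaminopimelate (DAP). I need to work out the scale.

Yield decides whether this library exists at all. Mixing just these two donors with wild-type Rhodobacter can give no colonies, so simply multiplying plates is a poor bet. I want two changes. An RP4 helper strain improves recovery even though the donors already have transfer genes, although nobody knows why. Having transposase already present in the recipient helps substantially too, probably because expression from a suicide plasmid is too brief.

1. I will start the recipient today, since it costs a round of construction. It gets a pBBR1 plasmid constitutively expressing tnsABCD, maintained with 25 µg/mL spectinomycin.
2. I will grow a DAP-dependent helper carrying pEVS104, so that omitting DAP later removes all three E. coli strains.
3. After washing everything and adjusting to OD600 3, I will mix 1 mL recipient, 200 µL transposase donor, 400 µL library donor and 400 µL helper. The wild type can go through this while the new recipient is being built.
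4. I will pellet at 4,000 × g, spot on antibiotic-free DAP agar and mate at 30°C. The amounts are only starting points, and I will try four hours and overnight.
5. Each spot gets resuspended in 1 mL. Dilutions and the concentrated remainder go on Sistrom's medium with gentamicin and no DAP, with antibiotic-free dilutions for counting recipients.
6. Frequency is resistant CFU divided by total recipient CFU. Dividing 2,000 by that frequency gives the minimum number of recipients to plate. I will allow extra because some colonies will be siblings.
7. I will check junctions by PCR, grow clones without selection and patch for spectinomycin sensitivity. Roughly a third should lose the plasmid in a day, and only cured clones will become founders.

These recommendations rest on few matings, so my pilot will set the scale. I will also compare founders with the parent in reactor medium, because integrants may grow slightly worse in minimal medium.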